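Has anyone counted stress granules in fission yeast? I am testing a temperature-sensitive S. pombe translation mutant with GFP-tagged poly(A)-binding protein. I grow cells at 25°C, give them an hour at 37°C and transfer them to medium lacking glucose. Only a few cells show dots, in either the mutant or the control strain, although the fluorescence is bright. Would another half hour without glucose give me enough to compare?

Try less heat first. In budding yeast, an hour at 37°C can itself inhibit the granules that follow glucose removal, leaving mutant and control equally blank. The remedy there is about 10 minutes in medium prewarmed to 37°C, or an hour at a semi-permissive 33°C. Starving longer can miss the peak and conceal mutants that are merely slow.

Those conditions have limited support and are not established for S. pombe, so calibrate your own. Give the control strain 0, 10, 20, 30 or 60 minutes in prewarmed medium. Wash each sample into medium with and without glucose, keeping heated cells warm, and image at a fixed time when unheated cells show clear granules. Subtract the fed percentage of cells with dots from the starved percentage. If even unheated cells respond poorly, check your washes.

Choose the shortest hold that disables your protein while keeping that difference near its unheated value. Then ask whether warming costs the mutant substantially more than the control. A normal-looking mutant is inconclusive until you show that its protein has lost activity.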